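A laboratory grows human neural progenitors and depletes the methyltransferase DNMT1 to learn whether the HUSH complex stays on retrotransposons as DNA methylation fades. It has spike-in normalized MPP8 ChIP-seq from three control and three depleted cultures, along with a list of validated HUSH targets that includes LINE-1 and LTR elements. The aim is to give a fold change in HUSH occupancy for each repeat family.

An antibody recovers MPP8 whatever holds it on chromatin. The signal at an element is therefore M = H + I, where H is MPP8 within HUSH and I is independently bound MPP8, notably at TRIM28-bound LTRs.

Let f be the HUSH share of the control signal, and let h and i be the fold changes of the two pools. Then:

M(depleted)/M(control) = f × h + (1 − f) × i.

If f = 0.5, h = 0.2 and i = 3, MPP8 rises 1.6-fold while HUSH falls fivefold. Validated targets can carry both pools, and spike-ins merely scale their sum.

Finding h requires the defining subunit, so profile TASOR, preferably endogenously tagged, in both conditions. Map TRIM28, split targets by its presence, and keep LINE-1 apart from LTRs. Calculate log2(depleted/control) for each subunit in each class, and read HUSH occupancy from TASOR. Falling TASOR with rising MPP8 means HUSH loss with increased independent binding.

The evidence comes from mouse embryonic stem cells, so check your progenitors for MPP8 gains at TRIM28 sites lacking TASOR.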